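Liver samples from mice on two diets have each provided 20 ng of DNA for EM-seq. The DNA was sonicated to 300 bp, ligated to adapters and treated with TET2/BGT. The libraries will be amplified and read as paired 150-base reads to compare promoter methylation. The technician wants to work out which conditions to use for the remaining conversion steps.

If heating breaks strands randomly with a small probability p per base, the fraction surviving at length L is about exp(−pL). Losses therefore grow with length, which probably explains why scarce, multi-kilobase DNA yields more library when denatured in about 67% formamide at 80 °C.

Here L is 300, so each strand expects only a twentieth as many breaks as a 6 kb strand, leaving little to rescue. Denature as usual in 20% formamide at 85 °C for 10 minutes, chill, and continue with the kit's deamination and PCR.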